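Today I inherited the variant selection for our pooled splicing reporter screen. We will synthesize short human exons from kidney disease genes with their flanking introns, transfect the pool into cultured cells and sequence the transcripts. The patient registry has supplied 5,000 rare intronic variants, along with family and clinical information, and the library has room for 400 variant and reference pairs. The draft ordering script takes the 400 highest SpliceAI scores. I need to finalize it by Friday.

I can only measure what I order, so I need to think about what this script excludes. Branchpoint disruptions often get modest SpliceAI scores and sometimes get zero. Even a larger library with a lower threshold would leave some out. My main change will be to give them an independent way in.

After checking quality, frequency and inheritance, I will run everything through BPHunter. Intersecting with branchpoints 3–100 bases upstream of acceptors would also work, provided I pool predicted and experimental maps. With maps available, I can skip the unvalidated consensus search at 15–40 bases.

I want substitutions and deletions that touch the branchpoint, −1 or −2 and have a BPHunter score of at least 3 out of 10. My code must respect strand and consider every deleted base.

Complete motif losses and branchpoint or −2 changes go on top, with a small markdown for exchanging pyrimidines at −2. Lone branchpoints get priority because they have no known backup. Next come the two nearest the acceptor in introns with no more than three. A full or relaxed consensus match, agreement among sources and low population variation all help. Conservation can only add credit.

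Overlap will miss variants that introduce an acceptor dinucleotide between the branchpoint and the usual acceptor, so those get their own flag, however feeble the new site looks.

Both categories get protected library space, sized by segregation and phenotype match. General predictors fill the remainder. I must delete the script's final SpliceAI sort.

Our constructs need to contain the native branchpoint, and the readout must capture skipped exons and long or complete intron retention. I will feed published examples of both categories through the script to check recovery, remembering that examples used to build BPHunter will flatter it.

I expect plenty of negatives, and a positive is not a diagnosis. I cannot say how much this gains over a loose cutoff or newer models. Insertions remain poorly handled, and distal or newly formed branchpoints remain outside the search.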